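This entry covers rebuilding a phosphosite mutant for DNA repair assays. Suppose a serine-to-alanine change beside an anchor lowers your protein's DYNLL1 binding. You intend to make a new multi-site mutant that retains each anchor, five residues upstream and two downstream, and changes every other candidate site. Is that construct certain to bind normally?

1. Treat the design as a first attempt, since footprint boundaries are estimates. Keep the margins: in 53BP1, alanine five residues upstream reduces binding, probably by directly weakening the site.
2. Compare binding with parent and anchor-disabled controls, because partial losses are easily missed.
3. Test retained sites singly and combined, since the new construct says nothing about them. Assay parent and mutants with and without confirmed dephosphorylation. A deficit persisting after treatment implicates the residue itself.
4. Begin repair assays once the rebuilt construct binds normally.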